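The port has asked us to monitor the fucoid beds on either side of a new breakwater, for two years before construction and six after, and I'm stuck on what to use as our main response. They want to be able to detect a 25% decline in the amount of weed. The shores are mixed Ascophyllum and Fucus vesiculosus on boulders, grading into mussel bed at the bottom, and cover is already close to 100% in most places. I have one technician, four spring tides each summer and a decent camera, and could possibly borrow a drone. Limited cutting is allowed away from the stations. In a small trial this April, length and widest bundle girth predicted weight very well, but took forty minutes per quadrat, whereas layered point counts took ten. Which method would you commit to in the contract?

I'd commit to layered point counts in fixed quadrats, with mean fucoid contacts per point as the main response. Patchy shores usually reward four times the quadrats more than greater precision in each. Count every frond touching the pin, by species. Photographs and drone cover could miss a 25% thinning of a closed canopy, though they are useful for tracking bed edges and the mussel boundary.

Before signing, count, cut and weigh about 25 to 30 quadrats away from the stations, spanning sparse to very dense weed. In several, remove roughly a quarter and recount first, to check that contacts fall proportionately. Do this in summer, because April Ascophyllum carries heavy receptacles. If contacts level off in thick weed, use length and girth in fewer quadrats instead. In that case, calibrate Ascophyllum on girth 2 to 3 cm above the holdfast and accept a weaker fit, because settling mussels can inflate the widest girth and bind shoots so that they break when separated.

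Include at least two reference shores, since both sides of the breakwater may be affected. Expect about 15 quadrats per low water, so 60 per summer if you have only four working tides, and more if each spring series gives several days. Keep tidal heights and dates consistent.

Define the target as a 25% decline relative to the references, with 80% power at a stated significance level. Two baseline years give only a rough estimate of natural fluctuation, so make that target subject to a power review after the second summer.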